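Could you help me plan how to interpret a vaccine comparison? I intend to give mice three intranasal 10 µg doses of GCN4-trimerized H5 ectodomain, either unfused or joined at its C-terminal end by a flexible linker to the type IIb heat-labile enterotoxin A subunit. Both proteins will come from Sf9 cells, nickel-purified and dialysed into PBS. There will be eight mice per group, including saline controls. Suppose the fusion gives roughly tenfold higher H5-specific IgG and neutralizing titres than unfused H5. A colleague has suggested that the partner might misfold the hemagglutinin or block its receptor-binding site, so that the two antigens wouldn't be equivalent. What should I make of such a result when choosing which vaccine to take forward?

The colleague's concern is best judged by the direction in which it would push the result. Misfolding the hemagglutinin or covering its receptor-binding site would remove conformational epitopes that elicit much of the neutralizing response. A damaged antigen might still raise binding IgG, but neutralization would be expected to lag behind. Here both rise about tenfold, which indicates that native epitopes are being presented. The geometry is also reassuring, because the C terminus lies at the base of the stalk, roughly 10 nm or more from the receptor-binding site, and both proteins have the same trimerization domain. Minor structural differences remain possible, but they would not undo an advantage measured in functional antibody.

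A second possibility is that the preparations differ in dose or contaminants. At 10 µg of total protein, the fusion supplies roughly a quarter to a third less H5, which works against it. Sf9 expression avoids the main source of bacterial endotoxin, and both proteins undergo the same purification. Baculovirus or host material can stimulate immunity, but it would have to be heavily concentrated in the fusion preparation to explain a tenfold difference. That is less likely than an adjuvant effect of the enterotoxin subunit, especially as soluble protein alone is usually a weak nasal immunogen.

The result should therefore be taken at face value: the fusion is the more immunogenic vaccine at this dose and by this route, and it is the one to take forward. Choosing between the two products does not require proof that their hemagglutinins are structurally identical, although receptor-binding or conformational antibody assays would help support a claim about mechanism. The next stage should establish protection, mucosal IgA and intranasal tolerability, as is appropriate for an enterotoxin-derived adjuvant.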